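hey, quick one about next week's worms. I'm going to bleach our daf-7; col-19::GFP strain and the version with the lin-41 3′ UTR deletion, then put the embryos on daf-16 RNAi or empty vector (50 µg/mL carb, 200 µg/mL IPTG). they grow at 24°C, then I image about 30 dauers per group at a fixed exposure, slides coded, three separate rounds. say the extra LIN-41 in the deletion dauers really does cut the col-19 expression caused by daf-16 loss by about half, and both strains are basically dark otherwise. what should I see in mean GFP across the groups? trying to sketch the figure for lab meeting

Feeding RNAi was worked out in growing worms that eat bacteria and have normal RNAi machinery, so I'm checking whether yours fit. Dauers don't feed, but your embryos hatch onto the RNAi lawn and eat throughout L1 and L2d. The daf-7 mutation sends them into dauer with food present, so knockdown is established beforehand and should persist through imaging. The hypodermis responds well to RNAi, and 200 µg/mL IPTG is about 0.8 mM, a normal induction level.

The comparison also relies on both strains responding similarly. If the deletion strain were less sensitive, leftover DAF-16 could mimic suppression. But that would take a substantial loss of knockdown, and this deletion removes regulatory sequence from one transcript. It frees lin-41 from let-7 repression without removing any of the machinery for taking up or processing double-stranded RNA. I see no particular reason to expect a defect large enough to halve the signal. A daf-16 null comparison could confirm that later, but it doesn't alter the sketch.

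Finally, I'm assuming the animals still become recognisable dauers, since daf-16 is needed for full dauer differentiation. In a daf-7 background at 24°C, they should still arrest with dauer features, though some may be partial dauers. I'd pick them by morphology, because SDS selection could kill the ones you want.

So I'd draw four bars. Both empty-vector groups sit near zero, the original strain on daf-16 RNAi is high, and the deletion strain on daf-16 RNAi reaches about half that height. After background subtraction, with the bright group set to 100, that's roughly 0 and 100 for the original strain, and 0 and 50 for the deletion. Set the fixed exposure so the brightest group doesn't saturate, and expect a fair spread among individual worms in the RNAi groups.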